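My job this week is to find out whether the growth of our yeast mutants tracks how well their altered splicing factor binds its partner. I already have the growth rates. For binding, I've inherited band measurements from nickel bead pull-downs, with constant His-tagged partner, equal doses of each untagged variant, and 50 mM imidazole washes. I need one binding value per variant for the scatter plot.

The binding axis needs thought first. If bound factor helps the tagged partner survive washing, dividing by the partner band would push weak variants toward wild type. I might then conclude that slight binding losses cause poor growth.

I'll subtract each variant's recovery on partner-free beads, divide by the equivalent wild-type value, and plot growth against that semiquantitative score. Partner recovery gets its own graph. I can't predict whether it shifts, so I need replicated partner-only lanes. Only if the mixtures match those within scatter will I use that band to normalize.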